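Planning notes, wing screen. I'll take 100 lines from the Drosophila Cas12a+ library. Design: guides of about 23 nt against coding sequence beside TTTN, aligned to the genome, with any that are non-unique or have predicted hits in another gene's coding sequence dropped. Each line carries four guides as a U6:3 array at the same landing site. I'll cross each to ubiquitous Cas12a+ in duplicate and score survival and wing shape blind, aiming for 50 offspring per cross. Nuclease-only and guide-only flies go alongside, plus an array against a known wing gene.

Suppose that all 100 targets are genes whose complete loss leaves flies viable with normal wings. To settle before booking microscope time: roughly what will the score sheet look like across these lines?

Four guides in each of 100 lines means 400 guides, each active throughout the animal, so there are 400 chances for an unintended cut to pass as a target phenotype. Could that fill the sheet with false hits?

A guide would have to find a near match beside a suitable PAM, cut it in a large share of cells, and usually disable both copies of something needed for survival or wing shape. Cas12a needs a T-rich PAM and tolerates mismatches poorly across most of the spacer. The fly genome is small enough that close chance matches are rare, and the likeliest offenders, non-unique guides and those with predicted hits in other coding sequences, have already been dropped. Any remaining sites should mostly be inefficiently cut and noncoding, where small indels seldom do anything visible. Using four guides multiplies a very small risk by four, which still leaves it small. It doesn't change the forecast.

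The sheet should be almost entirely negative, with all or nearly all 100 lines giving viable flies with normal wings in both duplicates. Offspring carrying both nuclease and array should appear at about their Mendelian share. If that share is half, roughly 18 to 32 out of 50 is ordinary sampling variation, and a few of the 200 crosses will fall outside that range by chance. Occasional nicked or crumpled wings should turn up at about the rate seen in the nuclease-only and guide-only flies. The known wing gene array should give its expected defect, confirming that the nuclease is working.

I'll book dissecting microscope time for a quick pass through about 10,000 offspring plus controls, and just a short imaging session for the positive control and representative normal wings.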